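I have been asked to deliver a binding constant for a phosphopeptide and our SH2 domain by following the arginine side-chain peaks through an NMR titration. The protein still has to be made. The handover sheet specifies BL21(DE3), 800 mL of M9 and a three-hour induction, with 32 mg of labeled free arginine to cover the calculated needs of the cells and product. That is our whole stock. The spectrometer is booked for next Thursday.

First I must cut the culture to 400 mL, bringing the arginine to 80 mg/L. The titration needs strong peaks, and the sheet's 40 mg/L would probably label poorly. These cells can make arginine, and a budget that trusts feedback inhibition underestimates the dose by about half. Incorporation is sigmoidal, staying low to around 40 mg/L and topping 85% at 80–120 mg/L, so the extra labeling should outweigh the lost protein. Not every lab sees this, so I will check enrichment against an unlabeled HSQC reference before Thursday.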